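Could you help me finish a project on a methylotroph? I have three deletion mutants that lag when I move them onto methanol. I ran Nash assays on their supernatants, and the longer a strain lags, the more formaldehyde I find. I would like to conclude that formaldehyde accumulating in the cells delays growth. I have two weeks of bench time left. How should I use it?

Measure the internal pool directly in every strain, including wild type. A lagging mutant can release several times more formaldehyde while remaining normal inside, so your correlation cannot establish buildup.

Inoculate near OD600 0.2 and harvest every two to three hours through the lag. Drain the pellets completely, bead-beat in a known buffer volume, and run the Purpald assay on cleared lysates. Divide the amount in each whole lysate by the total volume of harvested cells. Count colonies alongside. Excess internal formaldehyde with declining counts supports toxicity, whereas normal values for both argue against it.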